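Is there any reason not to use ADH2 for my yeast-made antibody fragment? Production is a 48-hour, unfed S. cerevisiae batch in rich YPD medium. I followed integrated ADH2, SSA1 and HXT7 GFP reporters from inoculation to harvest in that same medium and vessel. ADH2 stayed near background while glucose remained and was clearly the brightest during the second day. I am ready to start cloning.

A promoter ranking applies to the conditions in which it was measured. ADH2 misleads people when they measure it in ethanol-grown cells and expect similar strength after glucose runs out in minimal medium, where it can be far weaker.

Your readings already follow the real batch through glucose exhaustion, and you use rich medium, where ADH2 can work well. Go ahead with it. Replace GFP with your fragment gene, keep the locus and terminator unchanged, and compare growth and titre with your runner-up as you normally would.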